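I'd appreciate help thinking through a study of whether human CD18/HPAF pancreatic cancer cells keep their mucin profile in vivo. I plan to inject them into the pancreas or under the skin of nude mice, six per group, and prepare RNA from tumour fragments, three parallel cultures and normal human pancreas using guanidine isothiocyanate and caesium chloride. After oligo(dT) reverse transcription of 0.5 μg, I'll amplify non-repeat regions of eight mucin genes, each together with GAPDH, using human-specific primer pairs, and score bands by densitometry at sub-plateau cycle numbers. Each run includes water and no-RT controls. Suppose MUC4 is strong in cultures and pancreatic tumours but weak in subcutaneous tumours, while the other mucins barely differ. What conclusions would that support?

The RNA in each fragment comes from human cancer cells and from mouse stroma, vessels and possibly adjacent pancreas. All of it passes through extraction and reverse transcription, so mouse Muc4 could conceivably contribute to the pancreatic tumour band. To create this pattern, however, it would have to be abundant and amplify efficiently with human-specific primers. Normal pancreas expresses little Muc4, and host signal could not explain the drop from mouse-free cultures to subcutaneous tumours. Host RNA does take up part of the 0.5 μg, but it dilutes human MUC4 and human GAPDH equally, leaving their sub-plateau ratio largely intact.

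Transcript can also be lost along the way. Guanidine inactivates RNases and caesium chloride pelleting recovers long RNA, but oligo(dT) copies only sequence still attached to a poly(A) tail. Breakage in necrotic tissue could therefore leave an upstream MUC4 target uncopied. That loss would have to be severalfold, consistently subcutaneous and sparing of the other mucins, several of which also have long messages. This is unlikely, especially as the RNase-rich pancreatic site gives the strong signal.

The result would support site-dependent MUC4 mRNA abundance: the cells broadly keep their measured mucin profile in the pancreas but selectively lose MUC4 expression under the skin. Because cultures are already strongly positive, this indicates maintenance in the pancreas and gives no evidence of induction there. An influence of the local environment is the reasonable reading, although the responsible signal, the effect on protein, and regulation versus selection remain open. Immunostaining and reculturing subcutaneous tumour cells would address the last two.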